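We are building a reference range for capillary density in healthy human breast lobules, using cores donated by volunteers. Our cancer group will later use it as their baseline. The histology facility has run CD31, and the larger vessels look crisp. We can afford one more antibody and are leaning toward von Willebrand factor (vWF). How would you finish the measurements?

Make CD36 your extra antibody. It can reveal a majority of lobular capillaries that neither CD31 nor vWF detects, however crisp the larger vessels look. Cancer vessels generally show CD31 and little CD36, so the shortfall would selectively lower your healthy baseline.

Co-stain CD36 with CD31, disregard fat cells, and confirm that CD36-only profiles hold single-file red cells or join CD31-positive vessels. Base your range on confirmed vessels bearing either marker, each counted once, per lobular area. Other laboratories report mixed findings, so first compare combined and CD31-only counts on a few cores.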